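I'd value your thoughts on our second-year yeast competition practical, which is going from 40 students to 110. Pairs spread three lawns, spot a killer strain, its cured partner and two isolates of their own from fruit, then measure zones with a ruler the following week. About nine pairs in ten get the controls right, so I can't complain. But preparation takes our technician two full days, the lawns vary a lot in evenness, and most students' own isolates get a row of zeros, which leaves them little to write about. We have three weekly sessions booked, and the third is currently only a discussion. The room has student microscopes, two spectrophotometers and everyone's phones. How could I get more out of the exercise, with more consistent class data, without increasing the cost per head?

I'd keep three plates per pair, but use two for the zone assay and the third for a real competition experiment. That gives everyone numbers to analyse, whatever their isolates do.

1. Before class, have the technician prepare one sensitive suspension, adjusted on a spectrophotometer to an OD600 of about 0.1, and pour all plates in bulk beforehand. Use YPD buffered to pH 4.6, with 0.003% methylene blue in the assay plates only.

2. In week one, students flood two plates with 2 mL of suspension, draw off the excess and let them dry, which gives more even lawns than spreading. Using a printed template, they spot the controls and their isolates on one, and 5 µL spots of a fivefold killer dilution series on the other. Incubate at 20 to 22°C and refrigerate the dilution plate once zones are clear.

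3. That same day, each pair mixes a red ade2 sensitive strain with either the killer or its cured partner in a few millilitres of buffered broth. Assign starting proportions of 1%, 10% or 50% across the class, and refrigerate the tubes after two days.

4. In week two, they photograph the zones beside a ruler, measure them in ImageJ, and examine their isolates and methylene blue stained cells under the microscope. They also dilute their competition culture and plate three dilutions on sectors of the third plate.

5. In week three, they count red and white colonies, pool the results and discuss whether killing pays when the killer is rare. The cured partner controls for the red strain's growth disadvantage.

Zeros are normal for wild isolates, and 110 results make a respectable estimate of killer frequency. A lawn can also respond without dying, so keep the isolate plates until week three and have students check any white or raised ring for elongated cells, against lawn beside the cured strain. They may well find none. If you cannot get a red strain, use the third plate for a lawn of their own isolate and test its sensitivity instead.

Pilot the dilutions once, and have students label and aliquot for themselves, since the technician will still have 165 plates to pour.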